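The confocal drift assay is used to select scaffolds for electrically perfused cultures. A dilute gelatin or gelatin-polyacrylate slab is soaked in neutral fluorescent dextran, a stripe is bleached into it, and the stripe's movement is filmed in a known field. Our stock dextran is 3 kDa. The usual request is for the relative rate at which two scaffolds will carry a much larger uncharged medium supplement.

1. Load separate slabs with 3 kDa, intermediate and supplement-sized dextrans. The stripe reports tracer movement, which can depend on size even in 2% gels.
2. Calculate mobility as field-on minus field-off drift speed, divided by the field. Use three slabs per condition in culture medium to estimate error.
3. Report the scaffold ratio at the supplement's size. Bigger dextrans can lag in gelatin but lead in the blend, so the stock dextran might understate the difference threefold.
4. Plot both size trends before reusing any ratio, because this reversal has not appeared consistently across laboratories.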